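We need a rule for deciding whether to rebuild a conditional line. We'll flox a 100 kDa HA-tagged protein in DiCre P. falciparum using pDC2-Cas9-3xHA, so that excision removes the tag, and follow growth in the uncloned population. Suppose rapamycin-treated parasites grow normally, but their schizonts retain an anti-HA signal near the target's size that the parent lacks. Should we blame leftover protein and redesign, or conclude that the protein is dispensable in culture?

That choice depends on whose signal it is. Cas9-3xHA can still be made after selection, so expect bands at about 168 and 95 kDa in your uncloned line. Both survive rapamycin and both are absent from the parent. You could end up rebuilding a knockout that works perfectly well.

Confirm excision by PCR, then run four schizont samples: the parent, a line whose only HA protein is the same Cas9, and your line after DMSO and after rapamycin. Image the complete membrane and check for the 168 kDa band in the Cas9 control. Your protein is the band that neither control contains and that is lost on excision, even if it lies just above 95 kDa. If the two merge, try a longer run, followed by a target-specific antibody or another tag. Exclude both Cas9 bands when calculating depletion.

If substantial target protein remains, improve the depletion before interpreting growth. If excision is confirmed and only Cas9 bands remain, keep the line and treat continued normal growth as evidence that the protein is dispensable under your culture conditions.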